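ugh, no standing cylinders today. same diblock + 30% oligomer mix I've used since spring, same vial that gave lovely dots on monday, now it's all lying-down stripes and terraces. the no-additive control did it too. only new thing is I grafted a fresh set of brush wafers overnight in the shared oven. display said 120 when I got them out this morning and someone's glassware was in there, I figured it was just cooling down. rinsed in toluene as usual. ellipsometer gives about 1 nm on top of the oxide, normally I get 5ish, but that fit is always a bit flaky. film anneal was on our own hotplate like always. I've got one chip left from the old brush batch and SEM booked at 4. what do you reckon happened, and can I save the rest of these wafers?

My bet is that someone turned the oven down to dry their glassware and your brush barely grafted. The wafers are very likely fine to regraft. Grafting is slow at 120 °C, so the toluene took most of the polymer off, and through 1 nm of brush the PMMA sees the oxide, wets it and lays the cylinders down. The control failing clears your oligomers, and I'd believe the ellipsometer this time.

Measure the old chip and a new one back to back with the same model. About 5 nm against 1 nm pretty much settles it. Then cleave the old chip, save half, and coat and anneal the other half beside a new piece, using Monday's vial. Dots on old and stripes on new confirms the brush. Stripes on both would point to your hotplate or film thickness, so check those next.

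To rescue the uncoated wafers, rinse with toluene, spin on fresh brush solution and graft at your usual temperature and time. Reheating alone won't work because you've washed off the free chains. For ones already carrying diblock, sonicate in toluene, then clean with oxygen plasma or UV ozone before regrafting. Try one first and look for 5 nm after rinsing.

You could even have a rescued piece ready for 4. A standard hydroxyl-terminated brush grafts in about 5 to 10 minutes at 240 to 250 °C, ideally under nitrogen, so do one on your hotplate and take it along as a third sample. If it stays thin, suspect a dirty surface or the brush solution, and start again with freshly cleaned oxide and new solution. If it reaches 5 nm but gives stripes while the old chip gives dots, check that you used the right brush bottle.

Ask the glassware's owner when they changed the setting and whether they broke any vacuum, and tape a note over the dial for your next overnight run.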